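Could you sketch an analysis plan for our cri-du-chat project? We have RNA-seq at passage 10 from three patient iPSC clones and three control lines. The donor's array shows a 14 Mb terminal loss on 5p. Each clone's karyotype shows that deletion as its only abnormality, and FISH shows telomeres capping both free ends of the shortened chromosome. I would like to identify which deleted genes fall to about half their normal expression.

How well a donor's array describes later cultures depends on the chromosome passing intact through mitosis. Rings may fail to do so, changing their content even while every spread shows a ring, and so they require an array from each sequenced harvest. Your chromosome has two free, capped ends. It is an ordinary linear deletion, and you can use the donor's coordinates.

1. Put the breakpoint on the same genome build as your gene annotation.
2. Assign one copy to genes within the lost interval and two to the rest of chromosome 5. Set aside any gene cut by the breakpoint.
3. Remove genes that are barely expressed in iPSCs, and normalize counts across the whole genome.
4. Estimate patient-versus-control log2 fold changes with confidence intervals. A halving corresponds to −1, while a precise estimate near zero suggests buffering.
5. Check agreement among clones, remembering that they represent one donor and that genetic background also affects expression.

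Continue your normal culture monitoring. The data you already hold are sufficient to assign these labels.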